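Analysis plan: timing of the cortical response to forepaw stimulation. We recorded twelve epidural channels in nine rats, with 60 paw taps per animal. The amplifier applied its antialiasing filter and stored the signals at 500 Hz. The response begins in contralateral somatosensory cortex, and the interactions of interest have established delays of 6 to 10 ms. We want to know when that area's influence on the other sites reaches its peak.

Fit one General Linear Kalman Filter jointly to all of each rat's trials, with both adaptation constants, for noise covariance updating and coefficient drift, at the customary 0.02.

Joint fitting with these constants becomes unreliable at around 1000 Hz and above, where fast adaptation and many lags produce spurious connections that can hide the driver. Our signals were stored at 500 Hz, and the known delays span only three to five samples. That concern does not apply, so we will proceed without further downsampling and benefit from the joint fit's prompt tracking.

The remaining steps are as follows.

1. Use order five, which covers 10 ms at 500 Hz.

2. Transform the lag coefficients A_r(t) into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/500).

3. Calculate squared partial directed coherence from channel j to channel k as |A_kj|² / Σ_m |A_km|², and average it over a frequency band fixed in advance.

4. Sum each channel's outflow to the other channels. Record the time of the somatosensory peak in each rat as the primary outcome.

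5. At that peak, subtract the strongest competing channel's outflow from the somatosensory outflow. Bootstrap the difference across rats, and require the 95% interval to lie above zero. Small residuals alone will not count as validation.

6. Check that the latency is physiologically plausible, and that expected targets receive more influence than control electrodes equally far from the source.

7. Repeat with orders four and six and with constants of 0.03 and 0.05. The recommended settings rest on limited evidence, so we will report any sensitivity to them.

If these checks hold, we will report the peak times from the joint fits as they stand.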